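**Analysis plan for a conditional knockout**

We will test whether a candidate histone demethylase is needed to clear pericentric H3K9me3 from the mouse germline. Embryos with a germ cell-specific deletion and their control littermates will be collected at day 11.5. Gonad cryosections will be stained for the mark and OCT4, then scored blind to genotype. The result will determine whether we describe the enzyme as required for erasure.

Routine sections falsely show erasure in normal germ cells at this age, despite good somatic staining, so they cannot provide our baseline. For both genotypes, we will post-fix adjacent sections for 30 minutes at 37 °C, which preserves the reduced signal, or 10 minutes at room temperature, and image them identically. Because extra fixation does not recover every target, we will also measure germ-to-somatic pericentric intensity ratios in nuclear spreads. If either preparation reveals H3K9me3 in controls, we will test for an effect on its level and make no claim about erasure.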